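A pharmacologist would naturally assume that bacteria surviving on an implanted catheter have withstood the antibiotic. Yet an intact piece of tubing under a rodent's skin becomes plugged with tissue, which probably shelters the bacteria inside. Splitting it lengthwise before inoculation can reveal that the drug works.

A chemist may likewise trust an hour in strong acid to dissolve any cellulose powder. Some coarse grades remain partly solid, probably because acid soaks in slowly, and their glucose reads low. In both cases, what is probably a failure to get inside passes for a property of the contents.

**Exercise**

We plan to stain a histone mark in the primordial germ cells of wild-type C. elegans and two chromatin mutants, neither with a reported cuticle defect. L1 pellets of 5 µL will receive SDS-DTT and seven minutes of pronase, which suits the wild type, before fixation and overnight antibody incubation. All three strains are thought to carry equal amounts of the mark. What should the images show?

**Solution**

One opening treatment, chosen on one sample, is being extended to others. Any sample that opens more slowly will admit less reagent and seem to contain less target. Here the larval covering corresponds to the plugged tube or packed powder, and the antibody to the drug or acid. The images may therefore differ, with a slow mutant falsely appearing to have lost the mark.

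Even strains without known cuticle defects vary widely, for unknown reasons. Some need 7 minutes, others 15–30, and an occasional one resists even 30. Lengthening every digest risks disintegrating the fast strains, so time each separately. In 15 mg/mL pronase E, pass the larvae through a 25-gauge needle a few times a minute, and inspect 1–2 µL every few minutes. As soon as fragments and single cells increase, stop that tube with 900 µL of L-15 containing serum.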